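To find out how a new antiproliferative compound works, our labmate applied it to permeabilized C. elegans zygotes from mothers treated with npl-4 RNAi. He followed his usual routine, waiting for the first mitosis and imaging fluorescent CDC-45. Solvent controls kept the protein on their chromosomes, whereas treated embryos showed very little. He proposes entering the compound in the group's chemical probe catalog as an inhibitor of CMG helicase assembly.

That entry is premature. Depleting a helicase activator can also strip the mitotic signal, so a compound acting after assembly might produce identical images.

He should switch to embryos with labeled GINS and histone and drop the npl-4 treatment. The compound must be present as meiosis II finishes, and filming of the female pronucleus must start then. Because embryos this young are fragile, he should establish that permeabilized solvent controls complete meiosis and decondense normally. He also needs cdc-45 RNAi and mcm-10 deletion embryos as references for blocked assembly and slowed activation, respectively.

Inhibiting either step should extend the condensed state, since decondensation is driven by DNA unwinding. The distinction lies in whether GINS stands out on those chromosomes against the nucleoplasm. If it does not, and both licensing and nuclear GINS are preserved, his proposed label is supported. If it accumulates and stays, accompanied by CDC-45, the compound more likely impedes activation. Scarce RPA foci, compared with rnr-1 RNAi, would help distinguish a strong activation block from stalled forks. Neither outcome identifies the compound's direct target.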